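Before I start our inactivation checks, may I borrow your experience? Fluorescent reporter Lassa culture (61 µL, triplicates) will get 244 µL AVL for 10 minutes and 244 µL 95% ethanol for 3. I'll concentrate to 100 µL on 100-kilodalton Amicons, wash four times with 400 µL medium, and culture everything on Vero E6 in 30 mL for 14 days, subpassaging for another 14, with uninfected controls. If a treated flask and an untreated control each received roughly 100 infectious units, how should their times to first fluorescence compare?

Let's follow what reaches the treated flask besides virus, because a delay would need something that harms either the cells or the infectious units we've assumed are there.

The obvious candidate is guanidinium thiocyanate from the AVL. We start with 549 µL, of which about 44% is AVL, giving very roughly 2 M guanidinium alongside 42% ethanol. Both pass freely through the membrane, so the first spin leaves their concentrations unchanged. Each wash dilutes them fivefold, making 625-fold over four washes, and putting 100 µL into 30 mL adds another 300-fold. That is nearly 190,000-fold overall, leaving roughly 10 µM guanidinium and 0.0002% ethanol. We would expect trouble nearer the millimolar range for guanidinium, so even washing ten times less effectively should leave a margin.

Next we ask what the filter retains, since washing won't remove that. Denatured protein, viral debris and any carrier RNA added to the AVL could stay behind. Could they block entry or trigger an antiviral state? We have debris from only 61 µL of culture, and at most a few micrograms of carrier, spread through 30 mL. Denatured viral protein is a poor competitor for receptors, and Vero E6 cells cannot make type I interferon, so meaningful interference is unlikely.

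We could also lose virus on the filter. That bears on the detection limit for the original sample, but your comparison specifies roughly 100 infectious units arriving in each flask, so it doesn't affect this timing.

We should therefore expect first fluorescence at about the same time in both flasks, probably within the first several days and within roughly a day of each other. Carryover should cause no systematic delay. A treated flask that stays dark through both passages, with healthy cells and working positive controls, would support inactivation to the assay's detection limit.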